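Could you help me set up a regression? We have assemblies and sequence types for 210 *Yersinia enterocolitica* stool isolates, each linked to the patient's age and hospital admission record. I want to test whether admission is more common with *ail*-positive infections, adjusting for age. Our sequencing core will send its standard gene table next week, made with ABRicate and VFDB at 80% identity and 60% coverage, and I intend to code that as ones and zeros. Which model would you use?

Use logistic regression, with admission as the outcome and *ail* status and age as predictors. First, though, establish that your zeros are real. Those settings can return no *ail* hit for any *Y. enterocolitica* carrier, which would put all your exposed patients in the unexposed group. No model can repair that.

1. Ask the core for its database version and the species behind its *ail* reference. Another species' version may be too divergent to pass. That explanation is likely but unproven, and other versions or thresholds may behave differently.

2. Above all, have them run a known *ail*-positive *Y. enterocolitica*, such as a biotype 2/3 genome, through the unchanged pipeline. If it gives no hit, discard the column. Do not accept hits for other virulence genes or for *Y. pseudotuberculosis ail* as reassurance, because both can occur while this search fails.

3. Annotate your assemblies with Bakta and extract the *ail* candidates. Annotation is the remedy known to work, although searching with a same-species reference is a reasonable alternative.

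4. Align the candidates to *Y. enterocolitica ail* to exclude similarly annotated proteins such as OmpX. Select identity and coverage cutoffs that distinguish known carriers from known non-carriers, instead of relaxing them until hits appear.

5. Check the calls against sequence type and companion markers. Expect *ail* and *ystA* in biotypes 2–5, with the virulence plasmid unless it was lost in culture. Biotype 1A usually lacks all three and has *ystB*. Investigate any zero accompanied by *ystA* or plasmid genes.

6. Using the confirmed calls, fit `glm(admitted ~ ail + age, family = binomial, data = patients)` in R, and report the odds ratio with its confidence interval.

Until validation is complete, describe carriage as undetermined. In the paper, state the confirmed count, methods, database version, thresholds and control results. Label the groups by gene status only, since some biotype 1A strains carry *ail* and that biotype's clinical role is unsettled.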